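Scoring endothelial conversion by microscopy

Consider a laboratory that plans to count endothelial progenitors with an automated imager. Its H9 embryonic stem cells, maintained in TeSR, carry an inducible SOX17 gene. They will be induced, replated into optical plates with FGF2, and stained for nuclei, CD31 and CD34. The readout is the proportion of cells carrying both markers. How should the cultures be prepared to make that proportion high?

Preparation begins several passages before the optical plates are seeded. H9 cells maintained in E8 reach roughly nine double-positive cells in ten after SOX17/FGF2 programming, and cells maintained in TeSR fall short of this. The difference lies in the cultures themselves, so it matters under a microscope just as it does in a flow cytometer. Adjusting only the induction overlooks it.

Does E8 do better because it lacks albumin? That is conceivable, but the safest guess is a broader one, that something differing between the media alters the cells' initial state or the ease of activating SOX17. Using E8 itself secures the benefit without having to pick the ingredient.

Try three passages to begin with. Induce with no less than 500 ng/mL doxycycline for four to five days, and add 25 ng/mL FGF2 from the day 2 replating onward. Image parallel plates on days 5 and 8, requiring both markers, since CD34 can appear in cells lacking CD31. This laboratory should transfer its stock to E8 before scheduling any imaging.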